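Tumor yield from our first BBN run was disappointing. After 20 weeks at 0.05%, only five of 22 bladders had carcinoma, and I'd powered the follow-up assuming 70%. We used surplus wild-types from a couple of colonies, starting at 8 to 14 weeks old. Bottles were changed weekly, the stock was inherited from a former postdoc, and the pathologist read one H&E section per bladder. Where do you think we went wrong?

My best bet is the mice. A 70% yield at 20 weeks is plausible for C57BL/6 males, but mixed surplus animals can fall well short. In order, I'd check:

1. Sex and background. Females develop bladder cancer weeks later, and strains differ considerably. Split your 22 by sex and colony, then use males of one background or power for each sex.
2. Delivered dose. BBN is light sensitive, and your stock's history is unknown. Buy fresh, use amber bottles changed twice weekly, check the dilution (about 0.5 mL per liter) and make sure automatic watering is disconnected.
3. Missed tumors. One section can miss focal carcinoma. Recut the existing blocks at levels about 200 micrometers apart, and inflate and bisect future bladders.
4. Starting age. This probably mattered least, but standardize to 6 to 8 weeks.

Start with the records and recuts, asking the pathologist to score precursors too. Cancers clustered in one sex or colony implicate the animals. Widespread dysplasia suggests you stopped early, while mostly normal urothelium points to poor exposure. Examine any saved kidneys too, since BALB/c females in particular develop upper tract tumors.

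Before the follow-up, pilot about ten males on fresh stock and power on a conservative estimate. If yield remains low, extend to 24 to 26 weeks with ethics approval.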